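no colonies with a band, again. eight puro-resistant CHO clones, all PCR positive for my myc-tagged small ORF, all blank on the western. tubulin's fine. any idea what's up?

My best bet is that the peptide is being lost on the blot or rapidly degraded. Tubulin doesn't control for either, and eight blanks suggest a shared problem, so stop picking clones.

1. Small proteins run off gels and pass through membranes. Use a 16% Tricine gel and 0.2 µm PVDF, and wet transfer in 20% methanol at 100 V for about 30 minutes. Lyse directly in SDS buffer in case it's pelleting with the debris.
2. The peptide may be unstable. Try 10 µM MG132 for four to six hours, and fuse it to GFP if that rescues it.
3. The cassette may be silent or broken, since puro resistance and genomic PCR don't prove expression. Use EF1α with puro linked through an IRES.
4. The construct may not translate properly. Sequence it and check the Kozak context, tag frame and any intervening stop.

To sort these out, run two clones and a 24-hour transient transfection, each with and without MG132, beside a known myc-tagged protein, ideally a small one. A blank control means detection is failing, MG132 rescue means turnover, and a transient-only band suggests low expression in the clones, which RT-qPCR with a no-RT control can confirm.

If only the control shows up, switch to a HiBiT tag and read lysates by luminescence. If your ORF came from inside a larger coding sequence, also try restoring the transcript's native upstream sequence with its AUGs mutated, since ribosomes can skip a start given only its Kozak context. That may not apply to yours, so test by plasmid transfection, as cell-free translation can hide the problem.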